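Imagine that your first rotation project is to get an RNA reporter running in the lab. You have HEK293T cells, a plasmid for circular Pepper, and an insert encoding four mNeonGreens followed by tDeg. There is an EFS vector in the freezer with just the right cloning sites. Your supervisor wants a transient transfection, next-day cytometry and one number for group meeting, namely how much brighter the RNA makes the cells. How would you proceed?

Choose the expression level before anything else. Start with UbC and compare it with miniCMV, however convenient that freezer vector looks.

Think of a sink with the tap running. Synthesis is the tap, degradation is the drain, and Pepper is the plug. With the tap too far open, the sink fills without a plug. That seems to happen with EFS, so expect bright controls and only a doubling. UbC keeps the control nearly dark and gives around tenfold. With miniCMV the tap runs slowly, and you get around sixfold.

Now transfect each construct with and without Pepper, holding aptamer expression comparable, and measure at your intended time. Your number is the mean with Pepper divided by the mean without. Tell your audience whether you subtracted autofluorescence, because doing so makes it larger. Pick the largest ratio with a nearly dark control and a signal you can use.

The overwhelmed drain is an inference, and these round figures have little evidence behind them, so let your own paired wells settle the choice.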